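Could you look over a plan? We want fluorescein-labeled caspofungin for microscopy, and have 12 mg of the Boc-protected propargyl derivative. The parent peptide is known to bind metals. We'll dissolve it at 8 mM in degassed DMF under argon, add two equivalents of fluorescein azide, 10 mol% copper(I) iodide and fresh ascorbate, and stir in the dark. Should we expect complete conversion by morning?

Most people would ask about oxygen spoiling the copper(I), but degassing, argon and fresh ascorbate take care of that.

I'm more concerned that your starting material can bind the catalyst and is present in tenfold excess over it. A catalyst has to keep moving from one molecule to the next. If those molecules offer it somewhere else to settle, a small fraction of them can occupy the whole supply.

Your Boc groups close off the amines, but many hydroxyls and amides remain close together. You could therefore find unchanged alkyne in the morning, and wrongly blame the dye.

Protecting caspofungin does not guarantee a ligand-free click. It can give no product at all, probably because the rest of the peptide captures copper, although that explanation is inferred. The evidence is thin and other labs have had mixed results, so try a milligram before committing the rest.

Put 2,2′-bipyridine in from the beginning, since it can turn this failure into a useful yield. The best loading isn't established, but I'd premix 0.2 equivalents each of copper iodide and bipyridine, and use 0.4 of ascorbate. Sample for LC-MS at two hours. You want to see the alkyne shrinking and a dye-absorbing peak whose neutral mass is the sum of the two partners. If progress is slow, warm to 60°C, and scale up only once you have seen that peak.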